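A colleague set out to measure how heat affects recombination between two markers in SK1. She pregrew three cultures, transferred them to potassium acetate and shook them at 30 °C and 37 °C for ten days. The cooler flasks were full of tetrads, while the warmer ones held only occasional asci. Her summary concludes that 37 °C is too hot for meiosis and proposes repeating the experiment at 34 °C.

Her conclusion holds only for her liquid protocol. SK1 sporulates well at 37 °C on solid medium, where roughly tenfold more asci can be expected, so she should keep the temperature and change the method. She should resuspend each 5 mL YPD overnight in 450 µL sterile water and spread 150 µL on 2% agar with 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. Both temperature groups need ten days on these plates. She should then count four-spored asci before deciding whether any compromise on heat is necessary.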